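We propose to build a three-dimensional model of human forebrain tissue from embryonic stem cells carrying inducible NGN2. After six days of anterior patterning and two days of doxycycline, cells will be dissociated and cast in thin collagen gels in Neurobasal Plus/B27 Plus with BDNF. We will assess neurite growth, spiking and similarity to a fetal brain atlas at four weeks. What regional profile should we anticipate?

I would not promise a clean forebrain match. The proposal treats specification as finished once the patterning drugs are removed, and everything afterwards as upkeep. Yet cells can go on responding to positional signals after we stop deliberately providing them, including any that come in a proprietary supplement.

Casting is where that could happen. In iPSC-derived NGN2 monolayers, entering Plus at this age strongly increases HOXA1 and reduces TBR1 despite prior patterning. Retinoids have been suggested as the reason, without proof. The evidence comes from a few lines and doesn't extend to embryonic stem cells in gels, but I suspect you will get active neurons with a more posterior profile than intended. The spiking would reassure you, and the collagen might be blamed for the poor atlas match.

Please retain the patterning before induction, but cast and feed the gels in standard Neurobasal with B27 without vitamin A, changing to Plus only on day seven. Make sure that any medium used to dilute the collagen is also retinoid-free. Add a pilot with sister gels receiving Plus from casting, from day seven or never, and assay FOXG1, TBR1, HOXA1 and PRPH at two weeks. If the monolayer behaviour carries over, the delayed gels should resemble the unexposed ones, with more TBR1 and less HOXA1 than those cast in Plus.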